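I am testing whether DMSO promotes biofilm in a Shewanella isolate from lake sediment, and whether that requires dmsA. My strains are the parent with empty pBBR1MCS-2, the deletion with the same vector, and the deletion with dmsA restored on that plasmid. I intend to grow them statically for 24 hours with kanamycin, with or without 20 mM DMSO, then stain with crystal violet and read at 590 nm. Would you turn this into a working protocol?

Make two changes: add strains without plasmid, and examine where the stain sits before dissolving it. DMSO can increase attachment mainly on the floor of the well, where oxygen is scarce. An empty vector can meanwhile enlarge the ring at the air–liquid interface until parent and mutant give similar totals. If the floor holds a tenth of the untreated stain, tripling it raises the total only 1.2-fold.

1. Include plasmid-free parent and deletion, without kanamycin, beside your three strains, all with and without DMSO. They test dmsA directly and expose any shift from the vector or antibiotic. How widely that shift occurs is unknown.
2. Name the floor response as your primary outcome, and grow 200 µL cultures in detachable flat-bottom strips.
3. Stain, dry, and photograph from the side and below. Give floor and ring their own scores. With modest, even rings, ordinary extraction will do.
4. If rings dominate or differ among strains, place 50 µL of 30% acetic acid on the floor, avoiding the walls. Cover for 15 minutes without shaking, then move all of it into 50 µL of solvent in a fresh plate.
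5. Dissolve the wall stain in 250 µL for 15 minutes and transfer 100 µL.
6. Read at 590 nm against identically processed blanks. Each amount is (absorbance − blank) × dilution factor × extraction volume, so use 2 × 50 for the floor and 1 × 250 for the ring.
7. Compare DMSO responses across strains for floor, ring and their sum.

The two-stage extraction is unvalidated, so pilot it. The floor should come clean, the ring should survive, and the fractions should add up to whole-well extracts of parallel wells. Otherwise, measure the floor by imaging. Finally, confirm complementation by assaying dimethyl sulfide.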